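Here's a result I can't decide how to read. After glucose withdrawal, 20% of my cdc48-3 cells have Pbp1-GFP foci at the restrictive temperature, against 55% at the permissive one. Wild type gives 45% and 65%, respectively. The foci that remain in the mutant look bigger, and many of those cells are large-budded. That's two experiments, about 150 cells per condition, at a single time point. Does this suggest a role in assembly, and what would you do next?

It's a hint that Cdc48 affects these foci, but it doesn't yet point to assembly. The shift removes about two thirds of the mutant's positive cells and about one third of the wild type's, which is worth pursuing if both experiments show it separately.

My first concern is the cell cycle. The cdc48-3 mutant arrests in mitosis with large buds, so the difference could follow from arrest. Rescore your existing images by bud class, including cells without foci, and compare large-budded cells between strains. A deficit that persists within that class makes a simple change in cell cycle distribution less likely.

The bigger foci could reflect coalescence or poor clearance, and Cdc48 has been linked to granule clearance by autophagy. They could also be aggregates that formed before starvation. Measure foci per cell and the fraction of cellular GFP in foci, using unsaturated stacks, since brighter spots look larger and arrested cells are bigger.

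Next I'd run a time course in both strains at both temperatures, imaging before the shift, just before withdrawal, and after 10, 20, 30 and 60 minutes of starvation. Start with a 10 minute shift in prewarmed medium, and include a shifted control kept in glucose. This limits arrest and may reduce the wild type's drop, since an hour at 37°C can itself suppress starvation granules. Ten minutes may not inactivate cdc48-3, so check that a Cdc48 degradation substrate is stabilized, and try an hour at 33°C if it isn't. After starvation, restore glucose and image at 5, 15 and 30 minutes. Slower appearance of new foci supports an assembly defect, foci present beforehand suggest aggregation or failed basal clearance, and persistence after refeeding suggests defective disassembly. Do three independent experiments, scored blind, with a viability stain. Your 150 cells per condition are enough, because the experiment is the replicate.

If the deficit holds, arrest both strains with nocodazole, typically 15 µg/ml for two to three hours at 25°C, before shifting and starving. A difference that survives matched arrest, appears with Pab1 too and is rescued by plasmid CDC48 would justify saying that Cdc48 promotes granule formation. If heat keeps muddying the comparison, use an auxin degron.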